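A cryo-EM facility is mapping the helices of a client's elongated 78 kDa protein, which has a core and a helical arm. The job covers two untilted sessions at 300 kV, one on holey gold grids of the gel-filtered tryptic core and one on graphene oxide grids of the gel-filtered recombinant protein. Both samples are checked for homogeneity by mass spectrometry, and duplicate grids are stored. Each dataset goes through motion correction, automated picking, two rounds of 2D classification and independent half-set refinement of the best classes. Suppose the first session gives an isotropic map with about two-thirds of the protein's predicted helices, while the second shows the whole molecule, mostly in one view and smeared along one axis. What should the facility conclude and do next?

The first map most likely lacks a third of the helices because trypsin removed the arm, which the existing mass measurement can help confirm. Disorder need not be invoked for residues absent from the sample. Degradation of the recombinant protein is also unlikely, since it was checked and appears whole. Arm flexibility would mainly blur the arm, whereas smearing along one axis with a dominant view points to missing orientations.

The obvious explanation is that an elongated molecule lies flat on graphene oxide. That is plausible, although construct and support changed together, so the support cannot be blamed with certainty. Tilting a duplicate grid would widen coverage, but it requires a third session and sacrifices contrast that a 78 kDa particle can hardly spare.

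Moreover, the views in the refinement are only those that survived processing. Seen end-on, this protein would be a small spot against the support, easily missed by a picker tuned to its long profile. Rare views that were picked would tend to form weak classes and be discarded during two rounds of 2D selection. Processing may therefore have turned a moderate preference into a severe one. Half-set agreement cannot exclude this, because both halves inherit the same selection, and success with the more compact core says little about it.

The facility should report the core helices as established and the arm as provisional, then reprocess the second dataset before collecting more. It should repick permissively, with size limits covering end-on views, remove only obvious contamination in 2D, and sort particles in 3D against a strongly low-pass-filtered model and junk classes. Recovery is uncertain, and should be judged by better directional resolution and core helices that match the first map. If the smearing persists, the client should be offered a session on the stored graphene oxide grid at about 30 degrees of tilt.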